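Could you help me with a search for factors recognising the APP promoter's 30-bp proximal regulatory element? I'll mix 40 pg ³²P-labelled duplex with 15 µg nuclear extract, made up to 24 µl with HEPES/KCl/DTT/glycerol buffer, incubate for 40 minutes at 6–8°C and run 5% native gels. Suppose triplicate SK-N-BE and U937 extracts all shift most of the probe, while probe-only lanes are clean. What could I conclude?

A clean probe-only lane shows that the shift needs extract, and triplicates show that it is reproducible. Neither tells you whether the binding depends on the sequence, and your mixture contains no unlabelled carrier DNA to absorb proteins that would bind any duplex.

That omission matters at these amounts. Forty picograms of a 30-bp duplex is about 2 fmol, or roughly 80 pM. If just 0.1% of your 15 µg of extract were general DNA-binding protein averaging 50 kDa, you would have about 300 fmol, over a hundredfold excess. Nuclear extracts contain plenty of such proteins, including Ku and PARP1, which bind duplex ends tightly. Ku in particular can give a sharp, reproducible band that looks convincingly specific. Residual genomic DNA might compete a little, but you cannot rely on it. An unrelated 30-mer would probably shift much as your element does, and both cell lines would agree because both contain these proteins.

Recognition of the label itself is not a realistic concern, since a ³²P phosphate is chemically the same as an ordinary one.

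You could therefore conclude only that both extracts contain something that binds this DNA. The bulk shift would most likely be nonspecific and could conceal a real sequence-specific complex by consuming the probe. I would preincubate the extract with poly(dI-dC), titrating roughly 0.5–3 µg per reaction, and try less extract, around 2–5 µg. Then compare a 50- to 200-fold molar excess of unlabelled element with the same excess of scrambled or mutated duplex of matching length and ends, and run a labelled scrambled probe too. A band that survives carrier, is competed by the element but not the controls, and is absent with the scrambled probe would be a good candidate for a factor recognising the element.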